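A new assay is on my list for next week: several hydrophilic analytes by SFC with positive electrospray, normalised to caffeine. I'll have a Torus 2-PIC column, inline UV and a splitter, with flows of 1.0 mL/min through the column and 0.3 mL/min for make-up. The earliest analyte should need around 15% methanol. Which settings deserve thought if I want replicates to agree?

The opening composition matters most. At the conventional 2%, caffeine will keep its retention time yet wander in area by roughly 15% RSD, make-up or not, presumably because the spray pulses in nearly pure CO2. My analytes don't need so weak a start. I have only word of mouth that 10% calms the areas and preserves resolution, so I'll run six replicates each way, using UV to see whether the scatter belongs to MS alone. I'm starting at 10% and staying there if precision improves and the early analytes still separate.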